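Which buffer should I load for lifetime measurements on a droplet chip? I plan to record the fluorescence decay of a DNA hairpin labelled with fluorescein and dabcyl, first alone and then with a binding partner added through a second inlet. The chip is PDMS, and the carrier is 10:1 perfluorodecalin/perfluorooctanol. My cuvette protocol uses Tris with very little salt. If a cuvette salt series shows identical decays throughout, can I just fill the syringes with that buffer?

**Best answer:** No, make up a buffer with 150 mM NaCl. In droplets carried by that mixture, low salt distorts this hairpin's decay, while in a cuvette the decay is the same at low salt and at 150 mM. A flat cuvette series therefore tells you nothing about whether your buffer is safe on the chip. Lifetimes report on the dye's surroundings and its distance from the quencher, so you could easily take an effect of the droplets for the behaviour of your DNA. At 150 mM NaCl, the distortion disappears and the two formats agree.

Here is how to set it up.

1. Prepare 25 mM Tris at pH 7.5 with 150 mM NaCl and 0.2 mM MgCl2, and use the labelled DNA at 1 µM.
2. Put that buffer in every aqueous inlet, including the one for the partner. A salt-free stream would dilute the NaCl as the streams merge.
3. Confirm that the partner still binds in this buffer, since salt can change binding to DNA.
4. Record your droplet decays. An equilibrated hairpin sample will give the same decay all along the channel.

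If the partner turns out to need less salt, equilibrate one sample of folded hairpin in the buffer you intend to use. Divide it between a cuvette and droplets, and record both decays on the same instrument, with repeats. Lifetimes or amplitudes that differ by more than the repeat scatter mean the droplet format is affecting the assay. In that case, first try a surfactant designed to keep biomolecules off the water-oil interface. It isn't an established cure for this distortion, so repeat the comparison after the swap.

Unless the binding forces you lower, fill every aqueous syringe with the 150 mM NaCl buffer.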